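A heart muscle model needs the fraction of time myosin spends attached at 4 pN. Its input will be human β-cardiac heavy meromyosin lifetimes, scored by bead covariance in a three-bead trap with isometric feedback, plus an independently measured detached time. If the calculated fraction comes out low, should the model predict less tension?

The fraction is r = t_on/(t_on + t_off), so underestimating attached time lowers it. Under feedback, brief covariance rises of unknown origin can register as detachments, even peak to peak. Splitting one continuous attachment in two roughly halves its apparent lifetime.

Real release relaxes motor-bead force, so inspect that before filtering. As an unvalidated working rule, merge gaps shorter than two covariance windows where force never reaches baseline and holds longer than after clear detachments near 4 pN. Recalculate r, and lower the predicted tension only if r stays low.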